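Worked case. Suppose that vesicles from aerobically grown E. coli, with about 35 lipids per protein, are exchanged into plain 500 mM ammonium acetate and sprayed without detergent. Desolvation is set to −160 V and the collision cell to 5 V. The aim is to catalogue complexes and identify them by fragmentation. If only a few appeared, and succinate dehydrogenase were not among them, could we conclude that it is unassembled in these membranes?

The inference treats absence from a spectrum as absence from a sample, although the analyte must first escape its surroundings. Wherever detection requires release, too little help with release makes the inventory look short. Thorough cleanup can contribute by excluding something helpful.

This buffer supplies neither a supercharger to assist ejection nor a stabilizer for vesicles that tend to aggregate. The catalogue will err towards too few species, and an intact enzyme could be declared unassembled. No such conclusion is justified.

The assistance should suit the membrane's lipid-to-protein ratio. Strong agents serve liposomes with up to 1,000 lipids per protein, but a mild one suffices here, probably because there is far less lipid to disperse. Plain glycerol, usually excluded from native MS samples, both aids ejection and sustains the spray for long fragmentation runs. Repeat the measurement with 5% (v/v) glycerol, a working starting value, in the same buffer at about 300 μg/mL protein. Keep emitters and voltages identical, fragment any new candidate to identify it, and report a complex that remains missing only as undetected.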